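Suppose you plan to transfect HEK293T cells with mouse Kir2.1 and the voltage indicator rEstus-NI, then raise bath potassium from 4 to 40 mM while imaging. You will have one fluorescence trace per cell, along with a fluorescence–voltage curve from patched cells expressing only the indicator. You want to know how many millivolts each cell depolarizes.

**1. Will that curve give the right voltages?**

No. Overexpressed mouse Kir2.1 removes about half of the rEstus-NI response and moves its midpoint positive, so the curve describes a sensor that behaves differently from the one in your experiment. Doubling the signal will not repair this, because the shift remains and the loss varies widely between cells.

**2. What should you transfect instead?**

Use rEstus2s carrying A79W in its S1 helix, with 0.5 µg each of sensor and channel DNA per 35-mm dish, and calibrate that sensor. The interference virtually disappears, at the price of slightly slower kinetics. The same mutation in rEstus-NI still leaves a loss of about 15%.

**3. Could you carry that solution over to human Kir2.1?**

Only after checking. The human channel also suppresses rEstus-NI, and protection by A79W is not established for it. Clamp several cells from −120 to +80 mV, comparing sensor plus channel with equal sensor DNA plus filler plasmid. Confirm channel current and include strong expressers. Adopt the pairing if response size, midpoint and scatter all match.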